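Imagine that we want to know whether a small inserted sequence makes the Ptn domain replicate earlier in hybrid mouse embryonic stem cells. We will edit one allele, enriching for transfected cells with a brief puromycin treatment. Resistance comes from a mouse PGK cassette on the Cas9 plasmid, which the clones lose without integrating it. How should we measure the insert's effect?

A hasty comparison of the two alleles would mistake their natural timing difference for an effect of editing, so include parental cells. Need we also control for the marker? Mouse PGK can advance a silent, late domain when it stays inserted there. Ours never integrates, so select as planned. Run early/late Repli-seq on independent clones and the parent, and calculate log2(early/late) in 50-kb windows. Take edited minus unedited allele, subtract the parental difference, and attribute a reproducible advance beyond replicate variation to the insertion.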